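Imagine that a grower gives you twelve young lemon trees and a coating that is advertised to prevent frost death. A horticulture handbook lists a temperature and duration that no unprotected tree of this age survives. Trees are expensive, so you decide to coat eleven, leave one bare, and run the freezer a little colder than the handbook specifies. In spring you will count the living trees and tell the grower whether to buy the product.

Now, how many trees died to produce that handbook entry? It could have been one. When all n die, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). Put in one and you get 95%. You need about thirty to bring it down to 10%, and nudging the thermostat is no substitute.

So suppose half would live anyway. Your bare tree dies on a coin flip, five or six coated trees leaf out, and you recommend worthless paint. We have little evidence on how often lethality claims fail, which is why you check with your own bare trees.

Draw lots, coat six, leave six bare, and freeze them together. Even then, you can see only huge effects. If three bare trees lived, saving all six coated ones would give just 0.09 on a one-sided Fisher's exact test. Reliably separating 90% survival from 50% takes about 26 trees a side.

And choose an injury measure beforehand, perhaps browning under the bark, for both groups. A leafy tree can still be hurt.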